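Antibody staining is meant to reveal where a protein sits in a cyst of the parasite Toxoplasma. Detergent lets the antibodies in, but when kept in every buffer it can strip a membrane-associated protein from the rim of older cysts, suggesting migration inward.

Centrifugation is meant to reveal what yeast stress granules contain. A protein recruited under mild heat can be missing from the pellet while standard markers remain, probably because it lets go during cell breakage. Both methods favour whatever is firmly attached.

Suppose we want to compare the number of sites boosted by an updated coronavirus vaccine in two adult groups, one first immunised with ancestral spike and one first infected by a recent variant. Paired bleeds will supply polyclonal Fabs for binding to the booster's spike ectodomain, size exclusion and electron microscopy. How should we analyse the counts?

These counts also describe survivors, and identical processing need not remove equal amounts. The column corresponds to the detergent, and Fabs primed by a distant strain to the loosely held protein. The ancestral group could therefore seem to respond more narrowly.

For influenza, sparse evidence shows that recalled Fabs can go unseen on the vaccine antigen, probably through dissociation, yet appear on an older one. For spike, this needs checking. Before any statistics, map both bleeds from several donors per group separately on booster, ancestral and infecting-variant spikes. Hidden recall should show as a gain confined to an earlier spike. If it does, use the panel throughout, counting each site once if it appears or increases on any antigen.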